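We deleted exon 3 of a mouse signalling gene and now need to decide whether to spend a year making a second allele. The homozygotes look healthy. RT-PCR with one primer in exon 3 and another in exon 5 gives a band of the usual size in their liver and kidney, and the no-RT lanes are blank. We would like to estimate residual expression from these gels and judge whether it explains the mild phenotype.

First work out what makes the band. PCR amplifies any cDNA carrying both primer sites. The parent gene supplies an amount P. Retrocopies, which are spliced mRNAs reinserted elsewhere in the genome, supply R if transcribed. Recent copies keep the primer sites and their spacing, so the band reflects P + R.

Deleting exon 3 sets P to zero but leaves R. Omitting reverse transcriptase removes both. A true null can therefore produce exactly your gels, and band intensity cannot give residual expression.

Only sequence separates the two terms. Search genome assemblies with the spliced mRNA for intronless matches, align them, and choose an enzyme that cuts only the parental amplicon. Fragments now report P. Run both genotypes digested and undigested, with pure parental product to confirm complete cutting. Do not equate uncut intensity with R, because heteroduplexes also resist digestion. Sequence several knockout clones and match them to loci.

Parental sequence suggests contamination, misgenotyping or incomplete deletion. If you find only copies, this band gives no reason to make another allele. Check for exon skipping with primers outside the deletion before deciding.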